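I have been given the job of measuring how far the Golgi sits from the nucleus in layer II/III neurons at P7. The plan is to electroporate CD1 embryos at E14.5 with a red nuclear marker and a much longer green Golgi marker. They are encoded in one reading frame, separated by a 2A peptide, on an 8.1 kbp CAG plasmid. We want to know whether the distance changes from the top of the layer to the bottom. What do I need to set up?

Two markers and a comparison across depth make me think about which cells get which marker. When separate CAG plasmids of different sizes go into embryonic mouse cortex, the larger labels later-born, superficial neurons, and the smaller labels those plus deeper ones. That happens even at equal molarity, and it would skew a sample of double-labeled cells toward the pia.

But my markers are on the same molecule. However far that DNA travels through the tissue, and however readily it enters a cell or is expressed, both coding sequences arrive together and are read from one transcript. Their unequal lengths give them no way to sort into different neurons. The ordinary procedure is right, so these are my steps.

1. I will keep the plasmid on ice and run some uncut on a gel, as with any prep.
2. I will dilute it to about 2 μg/μL and inject one lateral ventricle of each E14.5 embryo, under our approved surgical protocol.
3. I will set the two negative electrodes at the sides of the head and the positive one over the target cortex.
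4. I will deliver six pulses of 35 V, each lasting 50 ms, with 1 s between them.
5. At P7, I will fix the brains, cut coronal sections and collect confocal stacks through layer II/III in both channels.
6. For each labeled neuron, I will record the depth below the pia and the distance from the center of the nucleus to the center of the Golgi.
7. I will relate distance to depth within each brain, then summarize across animals.

I am booking the timed matings and using the 8.1 kbp construct as it stands.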